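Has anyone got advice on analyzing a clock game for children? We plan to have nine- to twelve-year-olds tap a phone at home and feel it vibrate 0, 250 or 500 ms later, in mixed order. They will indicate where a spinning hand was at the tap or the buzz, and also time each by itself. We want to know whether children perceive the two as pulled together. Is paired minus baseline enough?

A report of the wrong event lands near that event's time, leaving the main peak of reports where it was. You can see this in a distribution, but an average makes it look like perceptual binding. With 5% such answers at 500 ms, each mean moves inward by about 25 ms.

Among adults doing online tone tasks, a wrong-event model is the best description of roughly one in five, probably owing to mix-ups, and it can come first when fits are pooled. That makes it worth checking in children with vibrations, without assuming the same proportion.

Most importantly, leave the outliers in and graph each child's longer delays. Are there more answers around the other event than at the same distance the opposite way? A bump that travels with that event suggests swaps. Outliers either side call for a lapse component, and movement of the main peak means rare swaps aren't the whole story.

For modeling, this recipe is practical, though not demonstrably the best. Count time from the tap. Take each child's baseline biases and variances to get tap signals A ~ Normal(bA, vA) and buzz signals O ~ Normal(delay + bO, vO). Their densities, fA and fO, are your null. The swap model adds a rate p, giving taps (1 − p)fA + p·fO and buzzes (1 − p)fO + p·fA.

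For binding, use probability-matching causal inference. Generate 100,000 pairs, with D = O − A and V = vA + vO + s². Evaluate the Normal(0, V) density at D to get L, then compute q = cL/[cL + (1 − c)/T]. Fit the prior c, assuming s = 10 ms and T = 250 ms. With probability q, output A + D·vA/V and O − D·vO/V, and otherwise output the original pair. Skipping other causal-inference variants may swell your swap group.

Choose among maximum-likelihood fits by AIC, child by child. Test parameter and model recovery on simulated games with your delays and length, including 2–4% swaps.

Children who swap may bind as well, and dropping them is bound to weaken the swap model somewhat. Decide before recruiting to report the findings both with them and without them.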